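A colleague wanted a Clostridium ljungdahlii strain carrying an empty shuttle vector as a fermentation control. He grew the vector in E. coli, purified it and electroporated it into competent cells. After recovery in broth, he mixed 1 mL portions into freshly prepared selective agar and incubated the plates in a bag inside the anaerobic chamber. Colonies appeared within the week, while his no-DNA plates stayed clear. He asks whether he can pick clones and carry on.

Yes, he can. Fresh agar, a large volume and a bag would deserve attention if these were mating plates. In RK2-mediated transfer from E. coli, liquid probably keeps donor and recipient from staying in contact, which is why those matings call for many cells in about 100 µL, left to dry on well-dried agar.

Here, however, purified DNA entered by electroporation. E. coli served only to produce the plasmid, and delivery was over before the cells reached the agar. There was no contact between partners for water to disturb. Broth recovery and moist plates are appropriate, and repeating the work with aged agar would only delay him.

He should finish with the ordinary checks.

1. Confirm in his notes that the no-DNA cells received the same pulse, recovery and selection. Their failure to grow then supports reading the colonies as transformants.
2. Pick three or four well-separated colonies into anaerobic selective broth and grow them at 37 °C. Taking several provides a replacement if one fails verification.
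3. Purify each through another round of single colonies under selection, so that the final stock descends from one cell.
4. Test for the vector by PCR, with the parent strain as a negative control and purified plasmid as a positive control. Confirm the identity and purity of the culture as usual.
5. Extract DNA, recover the plasmid into E. coli and compare its restriction digest with that of the starting vector. Matching patterns argue against large deletions or rearrangements.
6. Freeze verified clones anaerobically, recording the vector, antibiotic and competent cell batch.

If he wants an efficiency for his records, he should divide the colony count by the fraction of the recovery culture plated and by the micrograms of DNA used, noting that growth during recovery can inflate the figure. Once a clone passes these checks, it is ready to serve as his control.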